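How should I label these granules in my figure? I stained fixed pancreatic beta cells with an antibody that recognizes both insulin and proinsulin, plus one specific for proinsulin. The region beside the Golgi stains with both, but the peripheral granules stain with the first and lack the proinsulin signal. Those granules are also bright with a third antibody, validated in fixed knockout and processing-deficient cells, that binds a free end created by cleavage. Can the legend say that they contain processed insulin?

Calling these granules unidentifiable would throw away good evidence. You can write that they contain processed insulin.

Doubt is warranted when the only sign of cleavage is that a total antibody binds and a precursor antibody does not. In fixed cells, a fold or a bound partner may cover the precursor epitope, so intact protein can give that pattern. An assignment resting on that absence needs a comparison with cells that contain precursor but no detectable cleaved form.

Your third antibody removes that difficulty. It binds an end that exists only after cleavage, it has been validated in fixed cells, and it labels the very granules you are asking about. Covering an epitope on proinsulin would not create that signal, so you do not need another control line for this claim.

Go ahead with the figure as usual. Show the separate channels and the merge, cite the validation, and write, "Peripheral granules contain processed insulin, detected with a cleavage-specific antibody." That wording states what is present without claiming that every molecule has been cut.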